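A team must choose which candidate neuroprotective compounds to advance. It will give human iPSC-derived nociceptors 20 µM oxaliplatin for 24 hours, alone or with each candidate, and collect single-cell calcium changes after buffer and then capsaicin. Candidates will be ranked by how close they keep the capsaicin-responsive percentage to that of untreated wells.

**1. How could routine scoring distort the ranking?**

This exposure causes real buffer responses in one line and pipetting setup, so the team should check for them. They elevate the buffer mean + 3 SD cutoff, and capsaicin responses below it are lost. A candidate that merely quiets buffer responses could therefore appear to restore TRPV1 function.

**2. Why would cells respond to buffer, and does the reason matter?**

The cause is unresolved. Shear sensitivity, general hyperexcitability and spontaneous firing are all possible. Tetrodotoxin at 3 µM abolishes the responses while sparing TRPV1, making it an experimental remedy here, but that block fits all three explanations. Each would raise the cutoff, so the action is the same.

**3. How should candidates be chosen?**

Preselect a ceiling between untreated buffer noise and clear capsaicin responses. Where real transients lift a well's cutoff higher, substitute the ceiling. List each candidate's percentage of buffer responders separately. This is workable, although how much true signal it recovers remains open. Advance candidates whose benefit survives several ceilings and the removal of buffer responders.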